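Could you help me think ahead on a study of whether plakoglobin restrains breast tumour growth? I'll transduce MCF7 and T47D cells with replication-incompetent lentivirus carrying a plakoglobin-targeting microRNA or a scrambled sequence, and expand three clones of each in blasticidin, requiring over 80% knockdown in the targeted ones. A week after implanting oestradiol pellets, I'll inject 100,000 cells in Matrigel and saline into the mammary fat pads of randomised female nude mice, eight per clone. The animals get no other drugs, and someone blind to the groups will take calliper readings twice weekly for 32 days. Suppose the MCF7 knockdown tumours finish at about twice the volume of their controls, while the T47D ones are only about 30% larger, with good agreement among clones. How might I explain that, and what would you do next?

Both lines point the same way, and agreement among clones argues against clonal quirks. Could T47D have regained plakoglobin during a month without blasticidin? That would require similar silencing in three independent clones, and any re-expressing cells should grow more slowly, so they are unlikely to take over. Nor could silencing create the growth advantage.

The likeliest explanation is that plakoglobin restrains growth in both lines, with T47D depending on it less, perhaps through differences in junctional proteins, p53 status or baseline growth rate. Next, compare growth rates with clone as the replicate, stain the tumours for plakoglobin, Ki-67 and cleaved caspase-3, and confirm the effect by rescue with microRNA-resistant plakoglobin.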